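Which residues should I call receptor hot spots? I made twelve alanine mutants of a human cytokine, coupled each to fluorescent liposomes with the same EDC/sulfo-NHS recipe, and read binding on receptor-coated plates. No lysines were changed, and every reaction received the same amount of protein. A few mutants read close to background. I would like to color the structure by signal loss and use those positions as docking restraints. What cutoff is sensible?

No cutoff is safe yet. Even with unchanged lysines, substitutions can silence a conjugate whose protein still binds, probably by altering how much couples and which way it faces. Your restraints could therefore mark coupling artifacts.

Put the same Avi-tag on the parent and every mutant, at a terminus away from the binding face. Biotinylate with BirA, remove free biotin, confirm labeling, and load equal molar amounts onto one batch of streptavidin liposomes. Map the losses that persist. Until then, say only that those conjugates did not bind detectably.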